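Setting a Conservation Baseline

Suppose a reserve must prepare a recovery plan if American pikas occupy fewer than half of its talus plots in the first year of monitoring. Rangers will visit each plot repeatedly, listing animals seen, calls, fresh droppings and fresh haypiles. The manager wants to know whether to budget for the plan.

The verdict can depend on the model. Pooling signs treats every detection as real, whereas giving each sign true and false detection probabilities cuts estimated initial occupancy by about a quarter. An estimate of 60% would become roughly 45%, and neither is known to be more accurate.

Record signs separately, grading each observation as ambiguous (a call, say) or unambiguous (a sighting). Fit sign-specific detection twice, first forbidding false positives, then allowing them for ambiguous observations only. Report both estimates. If they fall on the same side of one half, budget accordingly. If they straddle it, tell the manager that the survey supports either verdict and recommend reserving the funds.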